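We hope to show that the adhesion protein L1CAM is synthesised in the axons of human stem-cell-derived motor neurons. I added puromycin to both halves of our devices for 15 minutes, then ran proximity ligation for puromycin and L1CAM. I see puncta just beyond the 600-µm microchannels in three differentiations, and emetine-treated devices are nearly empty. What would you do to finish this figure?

Your cell bodies were in puromycin too. Somatic labelling alone can yield axonal puncta across even 750 µm in 15 minutes, and emetine everywhere cannot distinguish the sources. For now, the origin of your signal is unresolved.

Prepare three sets of sister devices, with equal pulses, less medium on the treated side and immediate fixation. Label only axons in the first (A), and verify that their cell bodies are essentially dark. Label only cell bodies in the second (S), confirm that they light up, and count what appears in axons. In the third, pretreat axons with emetine before labelling them (B).

Compare puncta per tubulin-positive axonal area at matched distances across differentiations. A above B, with dark cell bodies, supports local synthesis, especially if A is also above S. If (S − B)/(A − B) is large, retry with a briefer pulse, but never subtract S from A. Crossover has been little studied, so yours could be small or substantial. Finally, check that about 24 hours of axon-only L1CAM siRNA lowers the signal.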